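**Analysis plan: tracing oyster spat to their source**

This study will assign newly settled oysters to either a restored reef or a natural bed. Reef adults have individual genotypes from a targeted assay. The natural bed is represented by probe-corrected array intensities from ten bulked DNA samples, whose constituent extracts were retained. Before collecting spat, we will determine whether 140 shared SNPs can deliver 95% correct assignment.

Bulks can overstate divergence through noise and possibly undetected rare alleles, and withholding bulks cannot expose this. We will therefore type several bulks' members individually and compare panel Fst against the reef both ways. Natural-bed frequencies of 0 and 1 will become 0.025 and 0.975. Each natural-bed frequency f will then take the first Beta(kf, k(1 − f)) draw closer to the reef's unchanged value. Starting from 200, k will decrease until the Fst reduction covers the measured gap. Only then will we simulate assignment, treating this sparsely validated adjustment as a conservative scenario.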